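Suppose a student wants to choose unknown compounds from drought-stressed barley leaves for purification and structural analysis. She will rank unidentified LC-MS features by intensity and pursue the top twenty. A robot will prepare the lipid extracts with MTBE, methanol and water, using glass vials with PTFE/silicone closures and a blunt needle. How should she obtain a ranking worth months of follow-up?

Such data arise from repeated needle entries and vortexing, so the feature list reflects the vial as well as the leaf.

Question 1. What could misdirect her ranking?

Silicone-backed septa handled this way release polysiloxanes. Their peaks are intense, so she could select contaminants as promising unknowns. The PTFE lining does not prevent this.

Question 2. What should she change?

She should use plain PTFE discs, which reduce those peaks more than 100-fold. Her blunt needle would occasionally core them, so she needs a conical side-port one, which qualitative evidence shows works consistently. Because discs cannot reseal, she should add labeled standards beforehand, hold waiting vials at 4°C, and weigh a pierced solvent vial across the longest hold.

Question 3. When can she start ranking?

She first needs leaf-free blanks, fully processed with each closure, to compare the series with 74.019 Da spacing on her own robot. If both are high, she checks solvents, other vials and the LC system. If both are low, she keeps her closures. If discs lower it sharply, she ranks extracts made with discs and the new needle.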